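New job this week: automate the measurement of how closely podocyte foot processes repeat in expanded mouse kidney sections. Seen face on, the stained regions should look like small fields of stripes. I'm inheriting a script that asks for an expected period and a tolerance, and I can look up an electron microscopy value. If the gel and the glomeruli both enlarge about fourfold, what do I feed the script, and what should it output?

Four times the EM value is tempting, but glomerular size can't vouch for a fine repeat inside it. Spacings can depart from the gel while larger dimensions obey it. This is established for the coverslip-side corset of procyclic trypanosomes in formaldehyde/acrylamide U-ExM, where the excess is about a quarter. Kidney is different material, so I can count on neither agreement with the gel nor that particular correction.

The main thing is to look broadly before restricting the script. After measuring the gel, I'll collect stacks at 50–100 nm per pixel with 100 nm steps. About ten face-on patches get an average projection and a Fourier transform. From each unrestricted spectrum I'll pick the strongest periodic band, whose inverse frequency is my period. Then I'll reconstruct two images, one from the band and one from everything else, expecting most of the stripes in the first.

Without an independent reference for foot processes, I won't label anything as native. The script gets a window around my observed band, and it will output expanded period and gel factor for each section.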